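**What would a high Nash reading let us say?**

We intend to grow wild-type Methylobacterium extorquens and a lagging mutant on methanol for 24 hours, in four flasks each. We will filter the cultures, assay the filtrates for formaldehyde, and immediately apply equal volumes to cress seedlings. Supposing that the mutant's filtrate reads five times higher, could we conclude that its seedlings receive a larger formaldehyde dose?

**Best answer**

This resembles a risky inference, in which material found around cells is taken to reveal their contents. Overloaded cells and leaky cells both enrich their medium, so a lagging mutant can give a reading like yours while being viable and normal internally. A claim about buildup in the bacteria would need Purpald assays of bead-beaten pellets, together with viable counts.

Your seedlings, however, receive only filtrate. The mutant may well be leaky, but the dose is the same however the formaldehyde got there, and you are measuring the very liquid you apply.

So yes, provided that the difference holds across flasks. Read the filtrates against fresh standards and a medium blank, and report the applied dose as concentration multiplied by volume.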